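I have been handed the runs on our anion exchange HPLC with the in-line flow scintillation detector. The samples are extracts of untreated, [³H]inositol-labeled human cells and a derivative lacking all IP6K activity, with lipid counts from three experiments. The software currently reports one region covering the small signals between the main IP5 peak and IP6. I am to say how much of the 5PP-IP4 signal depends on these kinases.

I need to split that region using standards, collecting fine fractions if the flow cell blurs it. The earlier peak, I(2,3,4,5,6)P5 or its enantiomer, can rise in the knockout and conceal a steep fall at the 5PP-IP4 position. For the later peak alone, I will divide by lipid counts and calculate 1 − knockout/wild type. That share can be large even without treatment. Whatever remains goes down as unidentified co-eluting material, and if it increases in the knockout, my estimate is low. This pattern rests on one cell line, so my own ratio decides.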